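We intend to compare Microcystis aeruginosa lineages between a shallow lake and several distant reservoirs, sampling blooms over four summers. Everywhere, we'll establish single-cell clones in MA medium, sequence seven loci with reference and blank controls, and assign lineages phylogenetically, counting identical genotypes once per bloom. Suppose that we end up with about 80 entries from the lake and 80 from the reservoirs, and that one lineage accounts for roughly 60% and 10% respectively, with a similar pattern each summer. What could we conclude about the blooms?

Your entries have to survive isolation, so I would first ask what that selects for. Collecting surface material favours buoyant colonies, dispersing them strips mucilage and can injure cells, and growth alone in nutrient-rich MA medium suits some strains better than others. These steps could shift a lineage's share, but you apply them everywhere. Moving from 10% to 60% is a 13.5-fold change in odds, so identical populations would require the same lineage to be recovered that much better, relative to its neighbours, from the lake. A general preference for MA cannot do that. Longer transport from the reservoirs could affect survival, but such a large, lineage-specific loss across several sites and four summers is unlikely.

The counting step also matters. Recording identical genotypes once per bloom stops one proliferating clone from inflating the result, but gives a rare genotype the same weight as an abundant one. Your percentages therefore describe the distinct genotypes recovered from each bloom. That limits the meaning of 60% without undermining the comparison.

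You could reasonably conclude that the lake's blooms differ persistently in lineage composition from those of the reservoirs, with this lineage much better represented among the lake's genotypes. Culture bias is an implausible explanation for that contrast. Report it as roughly 60% versus 10% of cultured genotype entries, which need not equal shares of cells or biomass. Whether local conditions, restricted dispersal or colonisation history maintain the difference would remain open.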